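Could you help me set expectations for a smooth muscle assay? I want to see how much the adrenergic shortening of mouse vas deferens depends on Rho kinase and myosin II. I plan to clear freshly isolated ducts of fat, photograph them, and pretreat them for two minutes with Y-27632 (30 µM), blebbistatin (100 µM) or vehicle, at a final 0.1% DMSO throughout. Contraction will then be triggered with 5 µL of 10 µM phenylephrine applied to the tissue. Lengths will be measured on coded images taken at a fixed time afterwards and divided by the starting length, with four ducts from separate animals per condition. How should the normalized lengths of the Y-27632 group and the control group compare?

The Y-27632 ducts should have the higher normalized length. Controls should shorten clearly, giving a ratio below 1, while treated ducts should stay closer to their starting length, probably with some residual shortening.

Phenylephrine activates α1 receptors, raising calcium and driving phosphorylation of the myosin light chain. Rho kinase supports that contraction by inhibiting myosin phosphatase. Blocking it lets the phosphatase act, so the muscle develops less force at a given calcium level. A concentration of 30 µM is ample, and a small, cleaned duct should take up enough in two minutes to show an effect, although the deeper muscle may not be fully inhibited. The calcium-driven pathway remains available, so the initial contraction may survive better than the sustained shortening.

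DMSO can relax smooth muscle, but that generally takes concentrations around 1% or more, roughly ten times yours. Every group also receives the same 0.1%, so any slight effect on resting length or phenylephrine response is already present in the controls and cannot account for a difference between groups.

Blebbistatin should also move the ratio towards 1 by inhibiting myosin II directly. Plot all four ducts per condition and compare shortening as one minus the normalized length. For illustration, ratios of 0.80 in controls and 0.95 with Y-27632 would mean that the inhibitor prevented 75% of the shortening at your chosen time.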